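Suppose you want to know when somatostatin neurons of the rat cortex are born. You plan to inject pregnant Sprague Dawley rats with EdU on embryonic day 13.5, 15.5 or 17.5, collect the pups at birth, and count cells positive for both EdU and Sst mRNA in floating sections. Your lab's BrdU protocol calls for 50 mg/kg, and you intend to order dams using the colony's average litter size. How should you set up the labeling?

**1. What should each dam receive?**

Give one injection of 25 mg/kg EdU. This labels distinct populations by injection day and largely preserves litter size. Higher doses give smaller litters, probably through toxicity, so at 50 mg/kg the colony average would overestimate your supply of pups.

**2. What should you check before ordering all the dams?**

Compare live births from the first two or three with untreated records, and stain one pup per litter. Do the Sst hybridization first. Then incubate permeabilized 50 µm sections in fresh click buffer for 30 minutes at room temperature in the dark. Nuclei should be easy to count, and overall cortical labeling should lie more superficially after later injections.

**3. Suppose litters are normal, but signal is faint even in regions born on the injection day. Should you inject more?**

No, because going higher costs pups, and the staining may be at fault. Remake the buffer, mix after each addition, and confirm that it is transparent once the ascorbate is in. Restain spare sections and hold the dose at 25 mg/kg.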